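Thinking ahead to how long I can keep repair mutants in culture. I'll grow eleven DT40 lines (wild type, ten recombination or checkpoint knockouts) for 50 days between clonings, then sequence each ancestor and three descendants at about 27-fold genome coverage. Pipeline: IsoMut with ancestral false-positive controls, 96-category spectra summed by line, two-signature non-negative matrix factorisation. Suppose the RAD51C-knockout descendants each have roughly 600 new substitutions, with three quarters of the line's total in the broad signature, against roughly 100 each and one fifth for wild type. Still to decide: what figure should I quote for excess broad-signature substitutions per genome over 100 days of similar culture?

Let's put everything on a per-genome basis first. Three quarters of 600 gives us 450 broad-signature substitutions per RAD51C-knockout descendant, and one fifth of 100 gives 20 for wild type. Summing spectra by line doesn't disturb those averages, so the excess is 430 in 50 days, or 8.6 per day.

Before doubling that, we should ask whether we have counted the full interval. IsoMut looks for mutations unique to one sample, so any shared between sibling descendants are dropped. However, three cells picked from a large, freely expanded culture will usually have separated within the first few divisions. We would lose roughly a day or two out of 50, unless the culture went through a severe bottleneck or a clonal sweep. Mutations arising after the final cloning are mostly subclonal and filtered out, while 27-fold coverage is adequate for most clonal heterozygous ones.

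We might also wonder how cleanly two signatures separate, since broad spectra can trade counts with the background. But the knockout has 500 extra substitutions before any factorisation, and about 1,800 pooled mutations to define its spectrum. The wild-type share is less certain, but even doubling it would lower our excess by only 20, or about 5%.

Finally, would the rate hold for another 50 days? The repair defect is permanent, and several hundred substitutions in a gigabase genome are nowhere near saturation. A suppressor would have to arise and take over the culture to change much, and nothing here suggests one. Any slower growth of the knockout is already included, because we are quoting per day in similar culture.

So we quote roughly 860 excess broad-signature substitutions per genome over 100 days, from about 900 in the RAD51C knockout minus 40 in wild type, and describe it as a linear extrapolation from the 50-day measurement.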